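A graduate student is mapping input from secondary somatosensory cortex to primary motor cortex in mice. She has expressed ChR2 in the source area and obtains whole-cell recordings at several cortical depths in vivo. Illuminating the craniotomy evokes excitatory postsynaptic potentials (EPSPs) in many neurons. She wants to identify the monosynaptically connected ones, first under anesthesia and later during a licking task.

Question 1. How should she test an individual cell, and why is the slice protocol a poor model?

She first records EPSP amplitude and latency with single 2 ms pulses and brief trains, delivering about 20 mW to a spot some 400 µm wide. Next she applies only tetrodotoxin (TTX), at 1 mM, to the brain surface. When depolarizing current no longer elicits action potentials, she repeats the stimulation. Persistence of the EPSP indicates a connection, and its loss indicates no detectable direct input.

Slices need 4-aminopyridine to restore release in TTX. In vivo, this much light preserves direct responses unaided, so that convulsant is unnecessary. The slice TTX dose, about a thousandfold lower, also risks leaving deep neurons spiking and making indirect input appear direct.

Question 2. What shows that a surviving response really comes from long-range synapses?

In some cells she separately adds topical NBQX at 20 mM and AP5 at 30 mM, which should abolish a glutamatergic EPSP. She also examines motor cortex histologically for opsin-expressing cell bodies, whose local synapses could mislead her. If the opposite problem arises and an established direct pathway gives no response in TTX, she checks the light and the expression, and considers 4-aminopyridine only afterward.

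Question 3. How can she classify cells during licking, when the cortex must stay active?

She tests approximately 15 cells for this pathway, groups them by their TTX outcome, and selects the baseline latency that best distinguishes the groups. Direct responses should begin within roughly 5 ms. New cells are then judged on latency alone under matching illumination, although substantial overlap between the groups would oblige her to keep using TTX. Where possible, she confirms that the procedure recovers a known pattern, such as whisker somatosensory input favoring superficial motor cortex. The supporting evidence is limited and weak connections could escape detection. Lower light, weaker expression or deeper cells call for a fresh calibration.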